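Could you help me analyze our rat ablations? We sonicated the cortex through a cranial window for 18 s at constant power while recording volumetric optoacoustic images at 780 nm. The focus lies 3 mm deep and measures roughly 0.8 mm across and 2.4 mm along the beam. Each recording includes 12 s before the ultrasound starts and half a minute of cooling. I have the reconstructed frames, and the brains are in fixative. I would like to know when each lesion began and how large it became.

Each voxel's signal is proportional to the Grüneisen parameter times absorption times local fluence. Warming raises the first factor. Coagulation increases scattering, which probably keeps light out of the core, so the focal signal can peak and fall with the ultrasound still on. By 18 s, surviving cortex may have gained more signal than the lesion. Searching for the brightest voxels or a steepening rise could therefore miss the core. Look for an interrupted heating curve.

1. Convert each voxel's signal S to (S − B)/B, where B is its median over the last 10 s of baseline.
2. Drop voxels that decline from the start of heating, as these are probably limited-view artifacts. Keep those that climb before declining.
3. Average within shells of r = √(x² + y² + (z/h)²), centered on the focus with z along the beam. Your h is 2.4/0.8 = 3. Try 0.25 mm shells, thickening them if noise or resolution requires it.
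4. Read probable onset from the innermost trace's downward turn.
5. Fit A(1 − exp(−t/τ)) to each shell, using only the 18 s of sonication, because cooling also lowers the signal. Call a shell lesioned if it rose above noise, its rise was interrupted, and R² < 0.95.
6. If breathing disturbs the traces, instead flag shells whose minimum slope is below −5% per second.
7. Evaluate V = (4/3)πhr³ at the inner and outer radii of the outermost lesioned shell, and report that range.

Other labs have had mixed results, so check that this holds in your rats. Confirm that unsonicated cortex stays flat, and section those brains to calibrate both thresholds. The ranges are coarse and may run small, nearby vessels can distort the ellipsoid, and the onset times lack independent verification.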